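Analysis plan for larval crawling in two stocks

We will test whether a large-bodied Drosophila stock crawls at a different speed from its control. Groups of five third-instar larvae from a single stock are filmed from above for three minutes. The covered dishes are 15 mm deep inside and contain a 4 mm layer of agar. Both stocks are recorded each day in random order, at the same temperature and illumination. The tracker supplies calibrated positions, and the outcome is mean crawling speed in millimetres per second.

The stocks will be compared directly in the existing dishes. Body size can complicate such comparisons when a lid sits close enough to restrict one group more than the other. Adult flies under a 2 mm ceiling are an example, with the larger females showing greater changes in locomotion. Here, 11 mm of air separates the agar from the lid, and the larvae are only about a millimetre thick. Neither stock is short of headroom, so no comparison of dish heights is needed.

We will calculate each larva's speed from its valid frames, omitting frames in which animals touch or leave the agar. The five values will be averaged to give one observation per video, because larvae sharing a dish are not independent. A few recordings will be inspected to confirm that the tracker follows the animals accurately.

A linear model will relate these averages to stock, with recording day as a block. We will report the estimated difference and its 95% confidence interval, and interpret it as a difference between the stocks in crawling speed on agar.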